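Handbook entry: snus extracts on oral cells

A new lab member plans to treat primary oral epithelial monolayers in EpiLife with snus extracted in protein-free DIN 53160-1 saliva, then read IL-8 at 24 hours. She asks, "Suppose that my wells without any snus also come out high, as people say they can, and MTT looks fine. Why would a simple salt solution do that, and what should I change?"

The effect is real, but its cause is unresolved. In these cultures, 5–20% protein-free saliva lifts IL-8 progressively, to as much as about 15 times the medium-only level, while MTT stays normal. You can design around it without knowing the mechanism.

1. **Move to EpiOral tissue if you can.** It shows no consistent IL-8 rise over apical buffer, even with undiluted saliva. Its barrier might explain the difference, but so might receptors or simply the different media and controls.
2. **Titrate snus-free saliva against each endpoint.** MTT misses cytokine shifts. Use 20–100% apically on tissues, with buffer and air-exposed controls, or 5, 10, 15 and 20% on monolayers against medium.
3. **Run a known inducer with and without saliva.** A quiet blank is informative only when IL-8 can still respond.
4. **If monolayers are essential, first try less saliva or extraction in medium.** Neither is a proven remedy, so measure the blank again.
5. **Select recipe, percentage and model together from those readings.** Vehicle effects depend on all three. Then keep saliva equal across snus doses, compare each with its matched blank, and report the blank's own effect.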